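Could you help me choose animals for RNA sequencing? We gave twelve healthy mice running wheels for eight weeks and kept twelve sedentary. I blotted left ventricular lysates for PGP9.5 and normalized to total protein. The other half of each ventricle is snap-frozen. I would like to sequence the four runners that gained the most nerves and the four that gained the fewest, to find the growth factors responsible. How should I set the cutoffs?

Most people would rank the runners by band intensity, but that could sort them by muscle expression. PGP9.5 is the deubiquitinase UCHL1, and cardiomyocytes make roughly three quarters of it in healthy mouse myocardium. They also account for its rise after infarction. Even in your uninjured animals, the blot cannot measure innervation.

The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. If f is 0.25, a 60% gain in nerves and a 20% gain in myocyte expression each give R = 1.15. Normalizing to total protein cannot separate them.

Build your ranking from sections instead.

1. Reserve tissue before extracting RNA. Cryosection and post-fix a trial piece to check that fibers survived freezing.
2. Co-stain PGP9.5 with cardiac troponin T and either tyrosine hydroxylase for sympathetic fibers or vesicular acetylcholine transporter for cholinergic ones.
3. Image matched regions, depths and orientations, setting thresholds against myocyte staining in both groups.
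4. Count only fiber-shaped profiles outside myocytes. Check that the masks exclude muscle and that the second nerve marker agrees.
5. Divide fiber area by myocardial area, average per heart, and divide by the sedentary mean.
6. Measure myocyte size, because hypertrophy dilutes fiber density. Then choose your highest and lowest four, checking that size alone does not explain their positions. These ranks describe final density, since you have no starting value for each mouse.

If sectioning fails, blot tyrosine hydroxylase against total protein. Your sequencing would then concern sympathetic marker abundance, since expression per fiber can change.

The myocyte share rests on limited mouse evidence, and its response to exercise is uncertain. Denervated or cell-specific knockout tissue would let you check the sources in your own model.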